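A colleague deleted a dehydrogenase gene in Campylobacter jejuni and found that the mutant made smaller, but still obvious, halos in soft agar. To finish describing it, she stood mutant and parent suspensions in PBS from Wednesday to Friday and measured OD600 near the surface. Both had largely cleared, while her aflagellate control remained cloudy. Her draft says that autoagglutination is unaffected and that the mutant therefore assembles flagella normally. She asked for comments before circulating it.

The conclusion needs a test in another medium. A mutant with partly impaired flagella can settle normally in PBS, and even in plain Mueller-Hinton (MH) broth, yet lag behind its parent in MH with 0.002% Tween-20. Her cloudy control shows only that she could detect complete flagellar loss.

She should compare all three media, ideally with three independent clones to guard against phase variation. Each strain needs triplicate glass tubes containing 5 mL at OD600 1.0, with 10 µL of 1% Tween-20 added for the detergent condition. She should read the top 1 mL at once, leave the rest still at room temperature, and sample again at 24 and 48 hours. Percent autoagglutination is 100 × (starting OD − later OD) / starting OD. Thursday's reading is the main one, because the gap may be gone by Friday.

The recipe has little testing behind it, so she should repeat her chosen conditions with fresh cultures and report every medium. Any claim about assembly also needs flagellar counts by electron microscopy, and any defect needs complementation.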